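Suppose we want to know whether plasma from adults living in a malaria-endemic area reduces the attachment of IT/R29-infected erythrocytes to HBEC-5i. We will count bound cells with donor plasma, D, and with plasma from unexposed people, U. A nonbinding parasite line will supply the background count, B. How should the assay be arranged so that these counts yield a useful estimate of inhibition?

Each count combines adhesion and background, so inhibition equals (U − D)/(U − B). With one-hour trophozoite incubation, rosetting IT/R29 binds near background, making the denominator almost zero and the ratio unstable. We therefore need a larger U. Static overnight coculture from rings, followed by 30 minutes inverted in warm, bicarbonate-free RPMI, raises binding approximately eightfold. The gain depends on the laboratory and might partly reflect the absence of human serum. Hence, compare both starts with unexposed plasma present, matching medium and wash and including binding and nonbinding controls. Use rings if they clearly widen U − B.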